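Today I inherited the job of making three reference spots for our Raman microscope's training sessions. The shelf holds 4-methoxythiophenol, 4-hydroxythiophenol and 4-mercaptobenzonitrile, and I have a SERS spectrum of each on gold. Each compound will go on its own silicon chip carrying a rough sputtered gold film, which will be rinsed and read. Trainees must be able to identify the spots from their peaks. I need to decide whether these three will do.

Methoxy and hydroxy would worry me on suspended citrate gold, where electron-donating thiophenols leave too little charge to keep particles apart. There I would shortlist by Hammett constant. My gold, though, is a film attached to silicon, so nothing can aggregate and I have no reason to drop either compound.

I will simply choose by spectrum. I will overlay the three traces, find a strong band or pattern that identifies each, and confirm it on the rinsed chips. If the spots are easy to distinguish, all three stay.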